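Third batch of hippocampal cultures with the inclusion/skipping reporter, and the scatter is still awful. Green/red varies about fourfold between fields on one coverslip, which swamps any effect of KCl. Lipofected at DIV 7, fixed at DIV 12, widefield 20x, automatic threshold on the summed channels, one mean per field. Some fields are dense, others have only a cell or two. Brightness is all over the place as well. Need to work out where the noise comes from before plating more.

My best bet is the field averaging. Lipofection gives very uneven expression, so one bright cell or glial cell can dominate, while the automatic threshold admits different amounts of background in each field.

Reanalyze your existing images before plating. Outline neuronal somata, subtract local background in each channel, exclude saturated, dying and barely detectable cells, and plot log green/red against total brightness.

Scatter mainly in dim cells suggests background, so set a brightness floor. A trend among bright cells suggests reporter overload, so use less plasmid. Dependence on image position calls for flat-field correction.

Then compare coverslip medians from 30 or more neurons, paired within each culture. If scatter persists, try low-dose lentivirus with a synapsin promoter. Check KCl by RT-PCR too, since stable fluorophores can hide brief responses.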